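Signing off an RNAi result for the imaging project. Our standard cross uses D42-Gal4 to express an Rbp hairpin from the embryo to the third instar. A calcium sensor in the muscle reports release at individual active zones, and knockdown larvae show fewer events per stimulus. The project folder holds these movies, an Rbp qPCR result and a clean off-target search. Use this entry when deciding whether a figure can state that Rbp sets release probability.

The hairpin has been active for days, yet Rbp is the only release gene measured. Over that time, unc-13 mRNA can drop by about half, and its protein can fall almost as far as with direct silencing.

1. Quantify unc-13, cac and Rim with Rbp in sorted neurons. Losing any of them could reduce release, and an off-target search cannot detect coordinated regulation.

2. Include transgene-matched controls and an unc-13 knockdown, so you can judge how large any loss is.

3. Raise each assay's per-cycle amplification factor to the power of control Ct minus knockdown Ct. Divide by the geometric mean of the same values for stable references to correct for input.

4. Inspect confidence intervals, since a nonsignificant result can hide substantial loss. Check decreases by totaling partner staining in each Brp spot, because release depends on synaptic protein.

5. If a partner drops, label the figure as a combined perturbation. Support for this coupling is still narrow, so verify it with an independent hairpin and restore the partner to test its contribution.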